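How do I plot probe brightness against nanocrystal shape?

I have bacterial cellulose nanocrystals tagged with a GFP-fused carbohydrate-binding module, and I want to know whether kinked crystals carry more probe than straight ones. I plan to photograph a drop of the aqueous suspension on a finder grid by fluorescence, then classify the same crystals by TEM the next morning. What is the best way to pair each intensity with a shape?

Most people would align the images with fiducial beads, but crystals shift independently and clump as the drop dries, so you would assign intensities to the wrong shapes. Hold them in gelatin before taking either image. Mix your suspension 1:1 by mass with 2% gelatin, warm at 45 °C for 15 minutes, and cool. Leave 5 µL on the grid for 2 minutes, blot, and photograph promptly. The crystals stay bright, separate and in place, and TEM shows them once dry. Evidence for this is limited, so pair measurements only where neighboring spots also match.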